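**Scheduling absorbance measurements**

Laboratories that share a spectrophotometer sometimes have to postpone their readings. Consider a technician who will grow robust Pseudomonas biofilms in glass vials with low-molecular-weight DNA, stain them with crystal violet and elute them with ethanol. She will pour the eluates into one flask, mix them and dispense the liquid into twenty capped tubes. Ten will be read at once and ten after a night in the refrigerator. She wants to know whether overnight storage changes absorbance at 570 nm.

Compare the fresh and stored ethanol readings directly, in the ordinary way.

Ethanol readings mislead when the groups being compared come from biofilms that give up different shares of their dye. Robust Pseudomonas biofilms on glass do this: growth with low-molecular-weight DNA increases the stain left on the wall while the ethanol reading stays near that of controls. A question about attachment in such cultures calls for a second elution with acetic acid.

Here, however, all twenty tubes are filled from one mixed flask, and the groups are formed after the liquid has left the biofilms. Whether a dense ring of cells or lodged DNA held some dye back, the loss is identical for the fresh and stored samples. The question concerns only dissolved dye, which is exactly what the instrument measures.

The procedure is as follows.

1. Wash the vials three times with water, stain with 0.05% w/v crystal violet for 2 minutes and wash three more times.
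2. Elute each vial with 5 mL ethanol for 1 hour with gentle shaking.
3. Combine the eluates, mix well and dispense equal volumes into the twenty tubes. Cap them and assign ten at random to each group.
4. Read the fresh group at 570 nm against an ethanol blank.
5. Refrigerate the other group overnight. Next morning, bring the tubes to room temperature and read them with the same settings against an ethanol blank.
6. Calculate the percentage change as 100 × (stored mean − fresh mean) / fresh mean, with its confidence interval.

The technician should report this percentage as the effect of overnight storage on the pooled eluate, and adopt next-morning readings if the interval lies within the laboratory's usual measurement tolerance.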